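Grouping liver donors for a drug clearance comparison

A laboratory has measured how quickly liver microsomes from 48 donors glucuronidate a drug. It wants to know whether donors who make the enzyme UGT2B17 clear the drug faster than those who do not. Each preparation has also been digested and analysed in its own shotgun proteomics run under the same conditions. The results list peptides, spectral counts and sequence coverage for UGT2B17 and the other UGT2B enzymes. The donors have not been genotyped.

The comparison depends on assigning donors correctly. In a family of similar proteins, samples lacking a gene can still yield several of its "unique" peptides, even at a 1% false discovery rate. Accepting two unique peptides can therefore put negative donors in the positive group and blur a real difference. Requiring zero peptides for absence may leave no negative group at all. Assign donors as follows.

1. Keep peptides that match UGT2B17 and no other family member, and map them onto the mature protein.
2. Define the scorable region as all residues these peptides cover in at least one donor.
3. Calculate each donor's coverage as 100 × residues covered by exclusive peptides / scorable residues. Exported coverage is unsuitable because it usually includes shared peptides.
4. Choose non-overlapping exclusive peptides spanning the region. Compare each across donors, and calculate each donor's mean count.
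5. Plot coverage against mean count, and place cutoffs in the gap between groups. Background varies among laboratories, so include a known negative if possible.
6. Call nearly complete coverage with consistently strong signal present. Call patchy coverage with trace signal probably absent, even with several peptides identified. Leave intermediate or discordant donors unresolved.
7. Repeat for an abundant relative expected in everyone, such as UGT2B7. If it falls with the target, suspect loading or run quality.

Confirm representative calls by genomic sequencing, since the method's error rates are unknown and very low expression can resemble gene loss. Then compare clearance between groups. The method needs clear positives and enough exclusive peptides. If donors form a continuum, relate clearance to abundance instead.

Do not carry the coverage test over to tandem mass tag (TMT) batches mixing positive and negative donors, where an absent protein can appear almost fully covered. There, compare intensities against known negatives in the same batch and confirm independently.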